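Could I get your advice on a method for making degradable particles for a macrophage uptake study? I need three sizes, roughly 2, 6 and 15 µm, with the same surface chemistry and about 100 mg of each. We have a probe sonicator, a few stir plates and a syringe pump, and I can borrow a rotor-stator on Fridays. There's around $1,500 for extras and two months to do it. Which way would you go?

I'd make all three from one lot of PLGA by oil-in-water solvent evaporation, varying the mixing and then narrowing each size by sedimentation.

1. Buy about 5 g of acid-terminated 50:50 PLGA, PVA, dichloromethane and an endotoxin assay. Include a little covalently labelled fluorescent PLGA, since free dye can leak and mimic uptake.
2. Dissolve 300 mg of polymer in 6 mL of dichloromethane and emulsify into 60 mL of 1% PVA. The excess covers fractionation losses.
3. On Fridays, try the rotor-stator for two minutes at around 15,000 rpm for 2 µm, 7,000 for 6 µm and 3,000 for 15 µm. These are starting points, so check by microscope and adjust.
4. Stir for four hours or overnight in a fume hood.
5. Fractionate the largest by repeated settling and the others by gentle centrifugation. Wash all equally, since residual PVA affects uptake, and freeze aliquots with trehalose.
6. Compare size, zeta potential and endotoxin before dosing.

Allow three Fridays for tuning and two for production. If the smallest stays too large, try brief sonication on ice. Fast magnetic stirring with more dilute polymer is a fallback for the largest. In that case, use the same plate, bar and beaker for tuning and production, since another model may agitate differently at the same setting and shift the size. If sizes still overlap by week four, price commercial PLGA particles.

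Choose your dose basis early, because one 15 µm particle weighs as much as about 420 of the 2 µm ones.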